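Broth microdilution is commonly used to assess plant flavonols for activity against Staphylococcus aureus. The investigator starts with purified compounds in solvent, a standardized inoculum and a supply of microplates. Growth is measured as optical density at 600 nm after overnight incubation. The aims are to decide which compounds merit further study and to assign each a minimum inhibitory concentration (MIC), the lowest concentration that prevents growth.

A preliminary test at one high dose is unreliable for this purpose. Some flavonols show paradoxical growth, often called the Eagle effect, in which bacteria grow at just two to four times the MIC. Others need high concentrations, and myricetin can kill at high doses without regrowth. The essential precaution is to cover the whole range closely.

1. Prepare each compound in twofold steps over approximately 8–512 µg/mL, at a fixed solvent concentration. Never borrow one compound's active range for another.
2. Include an inoculated solvent control, a medium blank and a cell-free compound blank for every concentration. Compound blanks help distinguish color and precipitate from growth.
3. Incubate, then read all wells, including those below a turbid one.
4. Calculate percent inhibition at each concentration as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Averaging doses or forcing a sigmoid curve can conceal a narrow window.
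5. Advance any compound that inhibits at any concentration. A cutoff of 50% is a reasonable start.
6. Determine its MIC in a full series, such as 2–512 µg/mL, extending downward if the lowest well is inhibited. State the lowest concentration that reproducibly prevents growth and any higher concentrations that allow it.
7. Repeat any series showing a reversal, recording optical density hourly for 24 hours. Reproducible curves separate real windows from pipetting errors and reveal inhibition that fades before morning.
8. Word negative results according to what was tested. "MIC > X" requires growth throughout a dilution series. A lone concentration supports only "no inhibition at X µg/mL after T hours; MIC not determined."

Evidence for the reversal is limited, and its cause is unsettled, although precipitation or aggregation is plausible. Laboratories also disagree about individual compounds, so a window may shift or be absent. Verify each compound's behavior in the strains you use.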